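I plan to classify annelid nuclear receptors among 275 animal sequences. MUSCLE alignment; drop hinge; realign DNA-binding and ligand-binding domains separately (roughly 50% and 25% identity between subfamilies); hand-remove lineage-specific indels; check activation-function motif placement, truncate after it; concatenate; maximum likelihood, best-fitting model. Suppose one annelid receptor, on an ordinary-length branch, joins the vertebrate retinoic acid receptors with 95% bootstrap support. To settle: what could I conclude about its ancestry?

At roughly 25% identity, ligand-binding domains from different subfamilies will align imperfectly in places. That mainly threatens the deep branching order, whereas this assignment rests on closer, more easily aligned relatives. The conserved fold, motif check and DNA-binding domain also anchor the comparison, and the ordinary branch length gives no reason to suspect long-branch attraction.

With 95% support, the annelid protein can confidently be classified as a retinoic acid receptor orthologue, equally related to vertebrate RARα, RARβ and RARγ, which duplicated later. It descends from a gene already present in the last common ancestor of protostomes and deuterostomes. Whether it binds retinoic acid is a separate, functional question.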